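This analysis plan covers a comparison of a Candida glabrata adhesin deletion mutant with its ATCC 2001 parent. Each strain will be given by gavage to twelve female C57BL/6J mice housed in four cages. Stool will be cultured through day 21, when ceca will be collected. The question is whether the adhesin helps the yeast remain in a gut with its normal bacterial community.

Mice will receive chow and plain water, because antibiotics could conceal a competitive defect. A wild-type pilot across several cages, given 10⁸ cells once, will come first. Three-week carriage is supported by only one facility, and clearance within days occurs elsewhere, unexplained.

Success means that most mice plateau and remain positive on day 21, with saline controls negative. Cecal burdens near 10³ CFU/g are acceptable, so homogenates will be plated undiluted to detect 200 CFU/g or less. Loss despite viable inoculum and adequate sensitivity will count as clearance. Outcomes will be the fraction positive and log CFU/g.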